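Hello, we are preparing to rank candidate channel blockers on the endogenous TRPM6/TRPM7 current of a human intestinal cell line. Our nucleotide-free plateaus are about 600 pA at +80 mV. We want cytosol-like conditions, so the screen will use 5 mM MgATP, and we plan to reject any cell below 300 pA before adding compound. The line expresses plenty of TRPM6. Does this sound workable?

Your cutoff could reject most healthy cells. Native TRPM6 weakens MgATP inhibition only about twofold, although overexpressed heteromers are reported to escape it entirely.

Begin with the mouse trophoblast stem cell IC50 of 3.2 mM (1.5 mM without TRPM6). Your predicted plateau is 600 / (1 + (5/3.2)^1.8), roughly 190 pA, or 30% of its present size.

Either lower the cutoff or use 2 mM, which predicts about 420 pA. Your line may differ, so first interleave that choice with nucleotide-free recordings at matched free Mg2+, and set the cutoff from those data.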